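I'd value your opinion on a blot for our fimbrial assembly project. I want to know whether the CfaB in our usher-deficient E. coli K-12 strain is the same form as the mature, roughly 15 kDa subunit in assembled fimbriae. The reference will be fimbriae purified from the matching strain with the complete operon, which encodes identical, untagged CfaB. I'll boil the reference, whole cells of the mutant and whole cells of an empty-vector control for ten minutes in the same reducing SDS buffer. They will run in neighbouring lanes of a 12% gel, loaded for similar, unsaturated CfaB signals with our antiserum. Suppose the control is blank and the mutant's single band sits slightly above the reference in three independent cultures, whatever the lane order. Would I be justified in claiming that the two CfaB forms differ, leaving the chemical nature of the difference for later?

Your controls dispose of several easy explanations. A blank empty-vector lane makes a cross-reacting host protein unlikely, three cultures argue against an accident of preparation, and changing the lane order deals with a gel that runs unevenly. Ten minutes of boiling in reducing SDS should also erase ordinary folding differences between the monomers you are comparing.

What else is in each lane, though, once you have matched the CfaB signals? Without the usher, subunits are trapped in the periplasm, which might make them plentiful. But stranded subunits also provoke envelope stress responses and are attacked by proteases such as DegP. I would expect degradation to keep the level low, in which case you will need a good deal of cell material to match a little purified fimbrial protein. Equal signals could conceal very unequal loads.

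That matters for a 15 kDa protein on a 12% gel. In the usual Tris-glycine system it runs fairly near the front, towards the region occupied by lipids, detergent and the short lipopolysaccharide of K-12. This material, together with salts and abundant small proteins, can displace a band slightly. Identical CfaB could then run higher in the lysate, and would do so in every culture and every lane order. Your blank control cannot reveal this, because it contains no CfaB to be displaced.

A real difference remains quite plausible. An uncleared signal peptide, for example, would add roughly 2 kDa. I cannot choose confidently between that and a loading effect from a small shift in separate lanes, and even your modest claim depends on the choice.

So I would hold the claim for one more blot. Mix the reference into empty-vector cells before boiling, matching the mutant's cell load, and run it beside the mutant alone and a mixture of mutant and reference. If the offset persists and the mixture gives a doublet, you can say the forms differ and leave the chemistry for later. If the offset vanishes, you have no evidence that they do.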